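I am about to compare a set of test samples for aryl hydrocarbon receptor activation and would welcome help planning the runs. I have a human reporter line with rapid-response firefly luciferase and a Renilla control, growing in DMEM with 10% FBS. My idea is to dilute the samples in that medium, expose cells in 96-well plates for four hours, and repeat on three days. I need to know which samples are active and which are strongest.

A quick run in that medium could label real agonists inactive and make daily drift look like differences between samples. DMEM alone can produce a few hundred times the reporter signal seen in phosphate-buffered saline (PBS), and shielding it from light does not prevent this. FBS cancels a variable share, sometimes almost all. Renilla cannot correct for genuine receptor activation.

Seed in your normal medium the day before. Prepare non-toxic doses in warm PBS lacking calcium and magnesium, keeping solvent equal throughout. Include vehicle and a known agonist, and run everything in triplicate with and without the antagonist CH-223191 at 10 µM. Aspirate, rinse gently, and add 100 µL per well. After four hours at 37°C, confirm that the cells are attached and lyse them. Fold induction is each firefly/Renilla ratio divided by the mean vehicle ratio in that fluid.

Then rerun the important comparisons in pure adult human serum. Its background is also low, but a different sample may come first, so name the fluid whenever you call one strongest.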